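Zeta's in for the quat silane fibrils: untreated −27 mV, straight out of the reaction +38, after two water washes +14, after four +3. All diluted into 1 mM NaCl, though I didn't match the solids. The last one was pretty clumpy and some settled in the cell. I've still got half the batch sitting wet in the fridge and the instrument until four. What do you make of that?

Most likely the uncured quat silane is washing off. Did you react near pH 4? There it probably condenses too slowly to stay on. The +3 is shaky because of settling and unmatched solids, though clumping is expected near neutral charge.

Before four, rerun the washed samples at matched solids (around 0.05%) and pH, briefly sonicated, checking that conductivities agree. If they rebound, the problem was the measurement. If they stay low, suspect loss.

If your bath was acidic, stir some of the fridge half with fresh silane in 2:1 water/methanol at pH 8 for 24 hours, unheated, then wash, dry and cure. Expect some silane aggregates.

Alternatively, dry some unwashed, cure at 110 °C for an hour, redisperse and wash four times. Either way, a positive plateau that survives ethanol washing means it's fixed. Freeze-drying helps redispersion, though that means measuring another day. If it won't redisperse, compare nitrogen before and after washing. Keep the rest wet and unwashed meanwhile.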